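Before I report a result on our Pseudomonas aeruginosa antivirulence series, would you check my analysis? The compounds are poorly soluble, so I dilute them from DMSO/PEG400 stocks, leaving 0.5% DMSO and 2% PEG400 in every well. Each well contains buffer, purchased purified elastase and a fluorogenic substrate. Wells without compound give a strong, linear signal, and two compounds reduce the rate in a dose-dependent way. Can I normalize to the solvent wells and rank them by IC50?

You can, and the solvent wells are the right reference. The concern with these excipients belongs to experiments with living bacteria or infected animals. There they can slow growth and calm inflammation, so that even a matched control leaves little for an antivirulence drug to improve. Your wells hold purified enzyme, with no cells to inhibit and no host to respond. The strong control signal also gives you ample room to see inhibition.

Take the initial slope from each well and subtract the slope of a blank without enzyme. Calculate percent activity as 100 times the corrected compound rate divided by the corrected solvent rate. Plot this against log concentration, fit a four-parameter logistic curve, and report each IC50 with its uncertainty across independent runs.

Make the customary checks that the compounds neither precipitate at the top concentration nor quench the fluorescent product. Keep substrate, enzyme and solvent levels constant so that the values are comparable. There is no reason to reformulate for this assay, and you can report the ranking as potency against the isolated enzyme.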